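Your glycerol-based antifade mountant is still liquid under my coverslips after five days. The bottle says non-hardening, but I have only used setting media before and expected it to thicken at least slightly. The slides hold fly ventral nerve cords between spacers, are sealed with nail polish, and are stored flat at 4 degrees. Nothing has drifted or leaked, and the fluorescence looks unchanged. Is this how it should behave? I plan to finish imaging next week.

Yes, that is how it should behave. Non-hardening glycerol mountants have no setting agent, so they stay liquid without thickening. The spacers and nail polish hold everything in place, and your slides should be fine for next week.

Keep them flat and dark at 4 degrees. Before imaging, give them 15 to 20 minutes to reach room temperature, which avoids condensation and reduces focus drift. Touch up any cracks in the seal, and clean off immersion oil gently, since pressure on the coverslip can still shift the cords.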